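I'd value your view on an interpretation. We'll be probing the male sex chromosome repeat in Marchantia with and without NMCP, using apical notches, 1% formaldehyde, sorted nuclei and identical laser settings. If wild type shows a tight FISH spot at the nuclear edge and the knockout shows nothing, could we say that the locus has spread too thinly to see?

That reading assumes that your label reaches its target equally well in two differently built samples. Wherever attachment sites are tucked away, signal falls although nothing has moved. The membrane protein mouse TMC1 takes up little surface label despite being at the cell surface, probably because its reactive groups are shielded.

Your fixative may be shielding the mutant's DNA, though the mechanism is untested, so you could be reporting failed detection as dispersal. Formaldehyde treatment that works in wild type can wipe out this abundant repeat's signal in the knockout. With lighter fixation the locus does look decondensed, but it is visible.

Start both genotypes at 0.1%, with time and temperature matched. Confirm that nuclei stay intact and the wild-type spot stays compact and peripheral, then measure signal volumes and report detection rates beside them.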